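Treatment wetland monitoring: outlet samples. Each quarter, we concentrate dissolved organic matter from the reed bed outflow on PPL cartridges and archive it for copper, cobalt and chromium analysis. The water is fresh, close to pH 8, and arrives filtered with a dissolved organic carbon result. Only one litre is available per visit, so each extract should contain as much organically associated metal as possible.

This outflow is mildly alkaline, so its organic ligands are ionised and poorly retained.

1. Adjust it to pH 2 with trace-metal-grade HCl before extraction. Protonation roughly quadruples organic retention, outweighing the metal released by acid. Expect around double the copper, quadruple the cobalt and tens of times the chromium.
2. Initially, run unacidified replicates too, because these estimates come from limited river evidence.
3. Check salinity, because copper gains nothing from about 17 upward.
4. Label results "PPL-extractable at pH 2", because the original complexes may have changed.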